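A hasty reader of an X-ray pattern, finding no peak at 4.8 Å, would say that a peptide has no β-sheets. Some sheet-containing fibrils lack that peak, however, possibly owing to oblique packing, and infrared spectroscopy still reveals their sheets. In general, one missing sign cannot establish absence when the target has other ways of presenting itself.

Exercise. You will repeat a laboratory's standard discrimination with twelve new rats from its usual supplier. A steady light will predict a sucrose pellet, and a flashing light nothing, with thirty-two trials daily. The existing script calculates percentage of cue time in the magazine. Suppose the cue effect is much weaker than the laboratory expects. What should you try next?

Solution. The script accepts only one sign of success, so success in another form will register as failure. Prolonged occupancy is equivalent to the X-ray peak, and discrimination to the sheets. If these rats favour short visits or fast arrivals, you could report a failed replication despite sound learning.

Cohorts given the same training can differ in their most informative measure, as can individuals. You need no second instrument, because the entry and exit records supply the other views. Extract entries, percentage time and cue duration minus first-entry latency for each trial, entering zeros where there is no magazine activity. Working one rat at a time, z-score the three columns across both cues and all sessions, then calculate first principal component scores without using cue labels. Orient them toward approach and check that they follow that rat's clearest raw measure. Report the cue effect for these scores and for all three original measures.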